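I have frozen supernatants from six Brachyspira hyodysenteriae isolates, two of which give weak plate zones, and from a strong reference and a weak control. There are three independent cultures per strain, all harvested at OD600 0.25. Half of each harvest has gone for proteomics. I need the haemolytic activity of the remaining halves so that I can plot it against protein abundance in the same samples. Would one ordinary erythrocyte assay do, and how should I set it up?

Yes, the ordinary assay will do. A single harvest density causes trouble when it is used to classify an isolate's overall capacity, because some strains with little activity at OD600 0.25 match the strong reference in denser cultures. You are asking about the activity of the very samples sent for proteomics. A later harvest would be different material and would have no matching protein measurements.

1. Thaw the aliquots together and handle them identically. Keep the three cultures of each strain separate, with identifiers that link them to the proteomics samples.
2. Wash sheep erythrocytes in isotonic buffer until the wash is clear, and prepare one suspension for the whole run.
3. Combine each supernatant with the cells in the same proportions. Include your strong reference and weak control, sterile broth for background, and detergent for complete lysis. Keep the final volumes equal.
4. Incubate everything together under your laboratory's usual assay conditions. Pellet the intact cells, transfer the liquid and read the absorbance of the released haemoglobin.
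5. Calculate percentage lysis as 100 × (sample − broth)/(detergent − broth).
6. If readings approach complete lysis, repeat with dilutions and compare samples at a common dilution below saturation. Otherwise, different activities may look identical.
7. Average any technical replicates to obtain one value per culture. If you compare strains with the reference, use the independent cultures as replicates, correct for multiple comparisons and judge differences against the spread of the controls.
8. Plot each culture's lysis against its own protein measurements, marking which points share a strain.

Describe the measurement as haemolysis by thawed supernatants harvested at OD600 0.25, and state the medium and dilution. That is exactly the quantity your comparison needs, so you can proceed with the tubes you already have.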